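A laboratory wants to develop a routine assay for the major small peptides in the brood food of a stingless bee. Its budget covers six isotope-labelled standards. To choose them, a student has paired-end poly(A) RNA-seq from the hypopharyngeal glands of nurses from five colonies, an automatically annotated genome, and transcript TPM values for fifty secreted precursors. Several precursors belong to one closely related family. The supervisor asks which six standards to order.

Expression values like these arise by assigning fragments from anywhere along a transcript to that transcript. For a small peptide, the coding sequence (CDS) may supply only a minor share.

**1. Why might ordering the six highest entries waste money?**

Some genes have most of their reads in a long 3′ untranslated region (UTR). Their TPM overstates the peptide-coding RNA, and length normalisation cannot help because coverage is uneven. The laboratory could buy a standard for something barely present while omitting a major component. A couple of such genes can also inflate a whole family's total.

**2. How should the student build the shortlist?**

The essential change is to measure only the CDS. She should map reads to the genome with a splice-aware aligner and check candidate boundaries against the alignments, since small genes are often missed or misdrawn. She then totals aligned bases from start to stop codon, counting overlapping mates once, allocating multimappers fractionally and pooling inseparable paralogues. Dividing by CDS length gives depth. Counting bases avoids rewarding tiny CDSs for partial overlaps. She should avoid quantifying against isolated CDSs near the fragment length.

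Within each colony's sample, she divides each depth by the sum for all coding genes and multiplies by one million. The mean across colonies sets the order.

**3. What should be checked before purchasing?**

She should compare that order with transcript TPM and calculate 3′ UTR depth divided by CDS depth. No threshold is established, so transcripts of similar length in the same library provide the baseline. Widespread excess suggests degradation with poly(A) selection, while a lone excess suggests a gene-specific effect or faulty annotation or mapping.

She must view coverage for every contender and sharply reranked gene, confirm reads over the mature peptide region, and follow the CDS result where UTR reads cause disagreement. The correction has not been benchmarked and cannot account for translation, processing or stability, so an exploratory mass spectrometry run on brood food is worthwhile before ordering.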